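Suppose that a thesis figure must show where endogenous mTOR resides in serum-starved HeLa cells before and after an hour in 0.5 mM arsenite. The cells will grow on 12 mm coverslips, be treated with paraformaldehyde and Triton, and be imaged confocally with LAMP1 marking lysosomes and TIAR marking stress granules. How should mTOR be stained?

The figure amounts to an inventory of one molecule in different surroundings. Any reagent that needs a small feature of its target can overlook a whole population in which that feature is unavailable. On blots of one tagged receptor, for unknown reasons, anti-HA gives a convincing immature band while missing the more abundant mature form.

The populations here are lysosomal and granule-associated mTOR, and antibodies do distinguish them, possibly through epitope accessibility. Cell Signaling 7C10 shows the first, so alone it would make granules seem empty. Santa Cruz sc-1549-R shows the second, and could make lysosomes seem vacated.

Use both. Since both are rabbit antibodies, prepare two identically treated coverslips per condition, one for 7C10 with LAMP1 and one for sc-1549-R with TIAR. Confirm each signal by mTOR knockdown, especially in granules. Measure enrichment within each marker's mask against nearby cytoplasm, and present the two antibodies in separate panels without comparing their brightness.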